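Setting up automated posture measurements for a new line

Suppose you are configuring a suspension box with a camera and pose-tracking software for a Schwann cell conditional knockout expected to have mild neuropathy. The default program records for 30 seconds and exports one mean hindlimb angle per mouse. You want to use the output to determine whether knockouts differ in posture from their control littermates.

Each exported angle summarizes only the period that was filmed, and posture can change as a mouse hangs. Mildly neuropathic L-MPZ heterozygotes tend to remain spread at 1–2 minutes and are narrower than wild types by 4–5 minutes. Even perfect tracking of the first half minute would probably miss that. This timing is known for ten-week-old C57BL/6J animals of that model, so treat it as something to check for in your knockout.

**Change the recording.** Obtain ethical approval and set the box to six continuous minutes. Watch every session and end it if the animal is distressed. This is a workable approach, although a head-to-head advantage over short tests is not established.

**Change the export.** Request separate hindlimb angles for 1–2 and 4–5 minutes, because a whole-session mean would dilute late narrowing. Designate the later window as primary. Lock the tracked landmarks and frame filters beforehand, and review tracking without knowing genotype. Compare groups within each window. Do not have the software flag individuals, for which no cutoff is established.

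**Check the duration.** Extract the angle from the first 30 seconds and score clasping there as well. If either clearly separates the genotypes, a short program using that measure will do. If separation comes only later, retain the long program. If it never comes, report a negative posture test without ruling out neuropathy. This check addresses timing and cannot identify a cause.

**Corroborate a late difference.** Measure motor nerve conduction and run three five-minute rotarod trials at 20 rpm. Motor impairment probably underlies late closure in L-MPZ mice, but animals also become immobile when suspended for long. Deficits favor a motor interpretation while leaving passive hanging open.

Run your first cohort on the six-minute setting before accepting a normal result.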